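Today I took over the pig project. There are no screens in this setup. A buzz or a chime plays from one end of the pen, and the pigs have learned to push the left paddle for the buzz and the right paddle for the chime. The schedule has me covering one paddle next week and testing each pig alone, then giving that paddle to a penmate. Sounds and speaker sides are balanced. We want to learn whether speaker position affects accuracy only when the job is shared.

So far, every reward has followed a push. With one paddle left, a pig may well push for both sounds. That gives 50% whichever speaker plays, and a solo difference of zero would flatter our social hypothesis.

I'll first measure push rates for the assigned sound and the other sound. If both are near one, I have to teach withholding:

1. I'll play sounds centrally, begin with forced-correct trials, then allow errors, feeding for correct pushes and correct waits.
2. I'll stretch the wait from about one second to the whole test window, requiring 80% in two consecutive 40-trial blocks for each increase.
3. I'll require eight of ten correct before each session and verify selective pushing during testing.

Then I'll collect all conditions, counterbalancing solo sessions with and without rewards for waiting, and compare compatibility effects in a binomial mixed model. A solo effect would show that no penmate is needed. The primate findings are sparse and mixed, so I'll have to see whether pigs behave this way at all.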